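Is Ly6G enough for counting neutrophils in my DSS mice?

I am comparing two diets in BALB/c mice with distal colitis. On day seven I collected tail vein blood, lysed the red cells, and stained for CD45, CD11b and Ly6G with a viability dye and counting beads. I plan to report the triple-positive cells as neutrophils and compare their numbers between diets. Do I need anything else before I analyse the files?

Your panel is sufficient. Ly6G becomes misleading when the sample contains mouse distal colon epithelium. Those colonocytes express it strongly with or without colitis, unlike proximal epithelium, which shows little or none. Work on that tissue needs a separate neutrophil marker and exclusion of epithelial cells.

You sampled tail vein blood, so colonocytes are not contributing to your counts, and Ly6G remains the standard marker.

Gate on singlets, live cells and CD45-positive leukocytes, then take the CD11b-positive, Ly6G-high population. Check that it has the side scatter you expect of granulocytes, and apply the same gates to both diets.

To obtain neutrophils per microlitre, divide neutrophil events by bead events, multiply by the number of beads added, and divide by the microlitres of blood stained. Compare the diets using one value per mouse. Absolute numbers are more informative than percentages alone, which shift whenever other leukocytes change. Describe the result as circulating neutrophils and go ahead with the files you have.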